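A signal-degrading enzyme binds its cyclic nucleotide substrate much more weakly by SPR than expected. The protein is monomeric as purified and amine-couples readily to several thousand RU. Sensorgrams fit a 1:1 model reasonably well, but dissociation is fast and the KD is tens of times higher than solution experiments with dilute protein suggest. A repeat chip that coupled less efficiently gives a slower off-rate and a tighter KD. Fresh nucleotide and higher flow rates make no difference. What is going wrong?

My best bet is that the enzyme is cleaving its substrate on the chip. Some of these enzymes become active by oligomerising around the nucleotide, and dense amine coupling lets neighbours assemble. The products bind weakly and leave, which the fit mistakes for dissociation. Roughly, apparent KD = (koff + f × kcat)/kon, where f is the fraction of bound substrate in active oligomers, so even slow cleavage can dominate for a tight binder.

That would explain why both the sparser chip and dilute solution give tighter binding. Mass transport and rebinding would make dissociation slower on the denser surface, the opposite of what you see. The alternative is that multipoint attachment or crowding stops a monomer from closing over its substrate. Neither chip's KD is trustworthy yet, so I'd check as follows.

1. Get a non-cleavable analogue, fully 2′-fluoro if the ribose 2′-OH is the nucleophile, and confirm by HPLC that it survives the enzyme.
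2. Prepare about six densities by coupling twofold protein dilutions from 1 µM to 30 nM. If needed, cut activation from seven minutes to one or two. Check that the theoretical Rmax (immobilised RU × nucleotide mass/protein mass) stays measurable.
3. Run both ligands on every surface and plot KD against immobilised RU. Turnover is indicated if the substrate's KD falls as density falls while the analogue's stays constant. If both tighten, suspect crowding or coupling damage.
4. Take the substrate's low-density plateau as the intrinsic KD and check that the analogue agrees. If signal runs out first, report an upper bound and use the analogue as a surrogate, remembering that its modification may alter binding.
5. Cross-check by capturing through a single biotin, ideally on the stacking face opposite the pocket, to obstruct assembly.

To test assembly, run SEC-MALS or mass photometry with and without nucleotide, using an inactive mutant or the analogue to prevent turnover. A mass increase supports oligomerisation, but an unchanged mass doesn't exclude transient assembly and cleavage.

You can also measure affinity in solution by ITC or fluorescence polarisation competition, again without turnover. Use several protein concentrations, and fit a model that includes assembly if the KD varies.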